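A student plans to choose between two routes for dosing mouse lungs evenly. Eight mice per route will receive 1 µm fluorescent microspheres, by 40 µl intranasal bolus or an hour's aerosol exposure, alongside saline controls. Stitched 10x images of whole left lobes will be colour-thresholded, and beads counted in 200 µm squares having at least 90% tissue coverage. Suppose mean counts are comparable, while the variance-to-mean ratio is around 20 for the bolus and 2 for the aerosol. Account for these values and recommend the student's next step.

Beads landing independently with equal probability everywhere would give Poisson counts, with a variance-to-mean ratio of 1. Because this ratio can scale with the mean, the comparable means make the comparison fair.

From the pipette, some bolus stays in the nose or is swallowed. The remainder travels as liquid plugs down whichever branches gravity and breathing favour, loading some regions heavily and missing others. Aerosol is lost to tubing, fur, the nose and exhalation, but the remainder follows the air over thousands of breaths. These losses mainly alter the dose, while the mode of transport sets the pattern. The beads neither dissolve nor degrade, although some are cleared from airways or gathered by macrophages.

Processing could then wash out or move beads, particularly if the lungs are inflated with liquid. With identical handling, however, it would have to smooth one group or cluster the other enough to create a tenfold difference, which is implausible.

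At thresholding, touching beads can merge into one object. This mainly undercounts dense bolus deposits, so it probably understates their patchiness. It could flatter the aerosol only if those images were crowded with unresolved beads, which would be evident on inspection. Saline controls reveal autofluorescence counted as beads.

Finally, the 90% coverage rule discards edges and large lumens, along with any beads there. The result therefore describes the retained parenchyma of the left lobe. Excluded airway pools would probably make the bolus look worse still, and the small remaining differences in tissue area cannot plausibly explain a ratio of 20.

The values thus reflect strongly clustered bolus delivery and nearly random aerosol delivery, whose slight excess over 1 is consistent with ordinary variation in ventilation, occasional doublets and differences between animals. The student should adopt the aerosol route and next calibrate concentration or exposure time to the required lung dose.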